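What does a filter tell us about the things it throws away? To restrict a vocabulary of gene functions to plants, one might delete every non-plant term and its descendants. But some headings were defined around animals, and curators use their descendants for plants, so real biology vanishes.

Likewise, scoring single mammary cells by whether they grow into visible organoids overlooks progenitors with small clones. Replating the seemingly empty wells uncovers them. Each filter is built around typical members, so its mistakes collect in one unusual class and its survivors appear to vindicate it.

**Worked case**

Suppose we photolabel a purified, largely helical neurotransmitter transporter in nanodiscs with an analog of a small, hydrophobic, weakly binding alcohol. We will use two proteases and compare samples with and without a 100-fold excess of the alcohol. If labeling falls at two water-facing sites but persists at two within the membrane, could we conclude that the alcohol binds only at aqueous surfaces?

The competition requirement is our filter, and the membrane sites are the deleted terms or blank wells. If either is real, the tidy preference for aqueous surfaces was manufactured by selection. In a channel, a genuine pocket can withstand that excess, possibly because the probe outcompetes the parent or lodges beside it. Whether this transporter behaves similarly needs testing.

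Promote the protected pair and record the membrane pair as unresolved. Titrate the probe over its active range: a pocket should label early and plateau, whereas a steady rise suggests weak or nonspecific binding. Simulate both ligands, looking one or two helical turns beyond each adduct. Where a cavity emerges, mutate its lining and measure baseline transport and the alcohol's effect.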